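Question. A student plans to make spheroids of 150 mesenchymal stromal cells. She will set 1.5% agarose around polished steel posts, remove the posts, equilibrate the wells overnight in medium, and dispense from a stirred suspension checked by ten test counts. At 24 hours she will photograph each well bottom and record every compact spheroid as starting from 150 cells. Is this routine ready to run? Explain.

Model answer. The plan treats delivery as equal to collection, although a surface freed from a mold lies between the two. Freeing a fragile solid can roughen it, and roughness is a mechanical obstacle that low adhesion does not remove.

Here the posts may damage the gel over which the cells must travel. The test counts are made before any such loss, and photographs of the bottom miss cells higher up. Compactness proves nothing about completeness, since 90 cells can also make a tidy sphere. Any trapping will thus make her recorded number too high.

The routine needs one more measurement. Removing even a polished mold can leave agarose walls that strand about 10–50% of cells, mostly for days. This range is poorly established, so she must find her own loss, taking 150 as an upper limit meanwhile.

At a defined starting time, she should image several wells per casting batch from rim to bottom. The starting number is cells delivered minus cells outside the aggregate, and dividing this by cells delivered gives the collected fraction. She should cross-check with early nuclear counts, and record 150 as the starting number only if the walls are essentially clear.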